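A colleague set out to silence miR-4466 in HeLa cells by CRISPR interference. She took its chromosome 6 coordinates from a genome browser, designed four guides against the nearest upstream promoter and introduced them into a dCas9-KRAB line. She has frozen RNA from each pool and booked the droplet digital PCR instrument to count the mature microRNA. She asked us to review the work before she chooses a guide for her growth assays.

Most people would rank the guides by mature RNA counts and redesign any that fail. Here, even a guide that silences its promoter completely might leave the count unchanged. The miR-4466 sequence also occurs in the 5′ external transcribed spacer of ribosomal DNA, which older assemblies largely omit. Digital PCR cannot tell identical molecules from different loci apart.

She should first search a telomere-to-telomere assembly with the mature sequence, since the hairpin's flanks could hide other matches. Each hit is only a candidate, because transcription does not prove that mature RNA is made there.

She should then make two measurements against non-targeting controls: the chromosome 6 primary transcript, using unique primers, and the mature RNA. A synthetic RNA pool lacking the target provides the blank. If both fall, the annotated locus contributes. If only the primary transcript falls, even after time for turnover, another source becomes plausible, and a sequence-confirmed deletion is the next test.

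Labs disagree about these repeat-matching RNAs, and the source of miR-4466 remains open. She needs this check in her own line before interpreting growth.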